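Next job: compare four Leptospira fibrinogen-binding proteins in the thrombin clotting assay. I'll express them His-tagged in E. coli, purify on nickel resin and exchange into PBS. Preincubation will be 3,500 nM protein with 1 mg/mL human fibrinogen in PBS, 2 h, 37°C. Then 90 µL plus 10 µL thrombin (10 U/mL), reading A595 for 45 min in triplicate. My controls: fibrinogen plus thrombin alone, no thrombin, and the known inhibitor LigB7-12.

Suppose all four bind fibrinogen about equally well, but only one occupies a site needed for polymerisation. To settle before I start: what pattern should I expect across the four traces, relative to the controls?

Thrombin removes fibrinopeptides from fibrinogen, exposing knobs that dock into holes on neighbouring molecules. Protofibrils form during a short lag, then bundle into fibres that scatter light, so A595 rises to a plateau. A protein covering a polymerisation site interferes with this, whereas one bound elsewhere can simply ride along in the clot.

Fibrinogen at 1 mg/mL is about 2.9 µM, so I have about 1.2 protein molecules per fibrinogen. Since fibrinogen carries its sites in pairs, at most roughly 60% can be covered, assuming one site per protein. I should expect partial inhibition, with its depth depending on affinity.

Could protein load or purification carry-over lower turbidity on its own? For a protein of roughly 30–50 kDa, 3.5 µM is only 0.1–0.2 mg/mL, far too little for meaningful crowding, and exchange into PBS removes nearly all the imidazole and excess salt. All four proteins also go through the same preparation and are used at the same molarity. A general effect would shift them together, so three normal traces would themselves show that it is not responsible for the fourth.

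Fibrinogen plus thrombin, at a final 1 U/mL, should rise promptly and level off, defining full clotting. The no-thrombin wells should stay flat, and LigB7-12 should give a slower, lower curve.

The three proteins that bind away from polymerisation sites should track the fibrinogen plus thrombin control within replicate scatter. The one occupying the required site should show a longer lag, a shallower slope and probably a lower A595 at 45 min. It should resemble LigB7-12, though not necessarily in magnitude, and stay above the no-thrombin baseline.

I'll compare lag, maximum slope and final absorbance, expecting one inhibited trace and three essentially normal ones despite equal binding.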